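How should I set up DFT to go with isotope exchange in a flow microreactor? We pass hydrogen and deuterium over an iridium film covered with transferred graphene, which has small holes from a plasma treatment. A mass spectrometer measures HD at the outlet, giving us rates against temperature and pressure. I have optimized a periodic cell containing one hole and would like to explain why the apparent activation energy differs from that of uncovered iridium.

Most people would begin by freezing the graphene and moving hydrogen around underneath. That keeps the sheet from rising over adsorbates, so it probably overstates repulsion. Releasing everything makes a different assumption, namely that the entire sheet can shift for each intermediate, although yours may be snagged elsewhere.

Your outlet signal doesn't locate this weakly bound sheet relative to the metal. Lateral placement can be worth something like 0.7 eV in an individual barrier, though you'll have to calculate its size for your system. Run two limiting cases as follows.

Start all states from your optimized cell, with the adsorbates and top iridium layers mobile. For the pinned case, lock each film atom's x and y at the initial values, leaving z free. For the sliding case, release all three coordinates and note how far the sheet travels.

Find the barriers with nudged elastic bands in each case, using coverages appropriate to each step in your reactor. Do bare iridium too. Never subtract a pinned energy from a sliding one, and don't assume that pinning always raises barriers.

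Be sure to follow the reactants in through the hole and HD back out, taking the highest point on each adsorption or desorption path as its transition state. Getting inside may be the bottleneck, and endpoints won't reveal it.

Turn the free energy barriers into constants with k = (k_BT/h) exp(−ΔG‡/k_BT), adding site area and partial pressure factors, and solve the kinetics once per case. Then scale each step's forward and backward constants equally and watch the HD output. This tells you whether the steps that depend on placement matter at all. Also divide HD formation per site by its escape constant to estimate trapped coverage, especially at your higher pressures.

Finally, compare the rates and apparent activation energies with your data. Both cases may fit equally well. Publish shared findings as conclusions and disagreements as ranges.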